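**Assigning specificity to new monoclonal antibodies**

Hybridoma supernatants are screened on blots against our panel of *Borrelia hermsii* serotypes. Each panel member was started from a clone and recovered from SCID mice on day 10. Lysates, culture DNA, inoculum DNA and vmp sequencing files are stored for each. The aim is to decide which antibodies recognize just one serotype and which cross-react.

1. Assume most lysates are mixed until checked. Serotypes switch without antibody pressure, so a specific antibody could appear cross-reactive.
2. Compare each culture's complete expression-locus digest and raw trace with its inoculum's. Added bands or double peaks reveal variants that a database match hides.
3. Replace mixed lysates with earlier harvests, which allow less time for variants to accumulate. Test day 3 in a pilot, because it is supported only in immunocompetent mice.
4. Score specificity on the verified panel, checking apparent cross-reactions against recombinant Vmp to exclude residual variants.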